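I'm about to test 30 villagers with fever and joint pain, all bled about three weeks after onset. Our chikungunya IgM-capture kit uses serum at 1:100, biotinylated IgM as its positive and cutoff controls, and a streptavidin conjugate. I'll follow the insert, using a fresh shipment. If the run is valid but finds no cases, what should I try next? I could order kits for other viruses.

Sampling too early would be most people's first thought, but IgM should be well established by three weeks.

Look instead at what "valid" would mean. When a reference material comes with its label already attached, it shows up whether or not the machinery for labelling real samples works. In your kit, that machinery is the antigen and the biotinylated detection antibody. Lose either, and the controls still bind streptavidin while every patient stays blank. You could abandon the correct diagnosis and use up your sera chasing others.

Your next move would be to hold those negatives as unverified and repeat them beside a negative serum and an independently confirmed chikungunya IgM serum, preferably a dependable weak one. Better still, include both from the start. Only if the known positive reads positive should you believe the negatives and look for other viruses. If it doesn't, reject the run and retest with a working lot, another validated assay or a reference laboratory. To find the fault, swap in reagents from a working lot one at a time, purely for troubleshooting, and tell the manufacturer which one restores the signal.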